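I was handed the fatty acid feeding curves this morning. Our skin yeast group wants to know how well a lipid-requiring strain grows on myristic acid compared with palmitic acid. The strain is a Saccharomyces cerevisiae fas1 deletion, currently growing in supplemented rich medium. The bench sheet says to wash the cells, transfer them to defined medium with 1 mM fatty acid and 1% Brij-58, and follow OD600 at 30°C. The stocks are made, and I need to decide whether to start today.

I should run the sheet as written, with the Brij-58 stocks we already have.

I did pause over the detergent, because it causes false negatives with Malassezia. Lipid-starved M. furfur and M. pachydermatis do not grow in it even when given 1 mM oleic or palmitic acid, and faint growth from unstarved cells may just reflect carried-over lipid. With either species I would starve the inoculum and use 1% Tergitol NP-40.

But this strain is an S. cerevisiae fatty acid synthase mutant, exactly the kind of organism for which Brij-58 works. I have no reason to remake the stocks or compare carriers. Borrowing the three-day starvation would do real harm, since these mutants can lose nearly all viability within eight hours without fatty acid.

So I will warm the stocks, fill the wells first, then wash the cells and inoculate promptly. I will include the usual wells without fatty acid and a cell-free blank for each supplement. I expect myristic acid to be preferred, and I can read the curves in the ordinary way. The plate goes in this afternoon.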